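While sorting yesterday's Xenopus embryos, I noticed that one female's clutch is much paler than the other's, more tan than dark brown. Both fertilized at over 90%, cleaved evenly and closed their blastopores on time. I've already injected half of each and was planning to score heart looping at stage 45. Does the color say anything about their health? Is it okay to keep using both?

Yes, keep using both. Egg pigment is deposited by the mother and varies a good deal between females, so an evenly tan clutch is perfectly normal. Fertilization above 90%, even cleavage and timely blastopore closure are much better guides to health, and yours pass on all three.

The color won't interfere with scoring, since the maternal pigment has largely faded by stage 45 and the ventral body wall is transparent.

Keep the clutches separate and compare each injected group with its own uninjected siblings, because the background rate of reversed looping can differ between females. When you score, anesthetize the tadpoles in buffered tricaine and turn them belly up, remembering that their left is then on your right with the head pointing away. It's worth recording gut coiling at the same time.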